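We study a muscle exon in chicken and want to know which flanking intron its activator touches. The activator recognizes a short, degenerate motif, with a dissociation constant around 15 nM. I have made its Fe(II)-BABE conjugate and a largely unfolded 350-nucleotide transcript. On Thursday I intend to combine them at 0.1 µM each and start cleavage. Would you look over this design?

I would make two changes. First, supplement the reaction with splicing-competent nuclear extract at 9%, plus 1 mM ATP and 20 mM creatine phosphate. Bare transcript offers your activator many stray landing places, and extract proteins likely block enough of them to outweigh radical quenching. Second, raise the conjugate to 0.9 and 1.2 µM, since tight binding in buffer does not guarantee occupancy among competitors. The benefit is not broadly established, so also run tubes without extract. Judge each condition by reproducible enhancement over its own mock-conjugated cysteine-free control.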